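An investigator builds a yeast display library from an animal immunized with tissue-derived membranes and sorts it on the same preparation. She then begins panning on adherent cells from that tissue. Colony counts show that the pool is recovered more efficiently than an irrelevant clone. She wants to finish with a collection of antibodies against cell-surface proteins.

Tissue membranes and cultured monolayers can both contain extracellular matrix, so matrix binders may outnumber surface binders.

1. Why is her control insufficient? Both kinds of binder outperform an irrelevant clone.

2. What should she change? From round one, she should always deplete on matrix from target cells decellularized without enzymes, then pan the unbound yeast on live cells. Collagen alone omits most matrix antigens.

3. When should she stop? Recovery, meaning output divided by input, should be much higher on cells than on matrix and clearly above the control. Evidence for the method is limited, so she should verify individual clones on both substrates.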